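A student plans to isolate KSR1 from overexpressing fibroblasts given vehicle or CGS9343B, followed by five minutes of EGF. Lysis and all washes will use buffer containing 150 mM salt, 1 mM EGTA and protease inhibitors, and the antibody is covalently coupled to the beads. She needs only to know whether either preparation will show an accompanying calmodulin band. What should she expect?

Antibody light chain often clutters the lower part of such blots, but covalent coupling limits that nuisance.

An inhibitor applied before a stimulus raises another possibility. When the stimulus normally removes a partner, inhibited cells may keep it. Here EGF releases calmodulin from KSR1, and CGS9343B blocks the release while leaving resting binding as it was. Her treated cells may well contain more complex at harvest, and in calcium buffer that surplus would reach the blot.

For it to affect her answer, however, the complex must hold together during isolation. Calmodulin needs calcium to bind KSR1, and her buffer contains EGTA throughout. Whatever the drug preserves in the cell comes apart on lysis and is washed away.

Since she is asking only what the preparations will contain, she can proceed as planned, without a time course or resting controls, and expect essentially no calmodulin in either.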